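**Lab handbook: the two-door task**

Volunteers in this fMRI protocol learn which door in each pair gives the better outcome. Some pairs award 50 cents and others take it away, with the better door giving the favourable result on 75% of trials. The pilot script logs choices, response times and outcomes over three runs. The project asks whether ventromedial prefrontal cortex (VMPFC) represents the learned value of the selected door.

1. **Add a confidence rating to every trial.** Between choice and feedback, ask how likely it is, from 50% to 100%, that the better door was picked. Confidence rises with chosen value and correlates with VMPFC activity, so leaving it out can inflate the value effect. Accuracy and response times cannot replace it.
2. **Compare learning models before extracting chosen value.** Poor value estimates hand confidence an unfair advantage.
3. **Put both variables on one door-onset regressor in a single general linear model.** Turn off serial orthogonalisation, which credits shared variance to whichever comes first.
4. **Z-score both within participant and run.** This makes their coefficients comparable. Pool winning and losing pairs to preserve the confidence difference between them.
5. **Test in an independent VMPFC mask.** Test each coefficient against zero, then compare them with a paired t-test. Claim value coding beyond confidence only if value survives.
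6. **Report the correlation between the predictors.** Heavy overlap makes both estimates imprecise, and a null result does not establish that value signals are absent.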